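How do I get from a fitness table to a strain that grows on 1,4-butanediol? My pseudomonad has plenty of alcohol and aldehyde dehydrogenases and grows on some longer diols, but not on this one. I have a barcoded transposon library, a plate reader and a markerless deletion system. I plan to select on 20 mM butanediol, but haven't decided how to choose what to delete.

Best answer: Notice that your zero point will be an organism that can't grow. Enrichment over an inert background exaggerates small abilities, and a collection of single alterations cannot report on combined ones.

Your top mutant may therefore be a miserable grower, and taking only that gene could lose you a necessary partner far down the table. Possibly the two repress different steps, although the evidence is just one pair.

Don't assume that the biggest hit is enough, or that a deletion with no effect alone is worthless. Run pentanediol, hexanediol and glucose alongside your target. Keep regulators with butanediol fitness above 1 and a t-score above 4. Prefer those strongly enriched on another diol but not glucose, next to catabolic genes that are depleted in the same condition. Delete the top repressor, the best partner and both in one round, in frame. Choose by lag, rate and final density against the wild type on all three diols.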